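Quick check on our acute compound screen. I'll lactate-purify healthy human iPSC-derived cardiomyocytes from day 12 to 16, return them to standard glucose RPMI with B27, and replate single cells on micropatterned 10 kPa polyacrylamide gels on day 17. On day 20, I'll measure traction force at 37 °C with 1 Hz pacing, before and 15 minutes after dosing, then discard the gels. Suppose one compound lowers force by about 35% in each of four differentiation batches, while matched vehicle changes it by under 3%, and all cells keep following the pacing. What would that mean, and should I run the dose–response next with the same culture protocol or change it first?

A before-and-after traction assay works when each cell serves as its own control, the substrate stays mechanically constant, and beating rate and baseline force hold steady between readings. Here the gel is elastic and will not change appreciably in 15 minutes, temperature is controlled, and every cell follows 1 Hz pacing. Altered rate and missed beats therefore cannot explain the loss. A vehicle change below 3% also rules out solvent, handling and rundown as sources of a 35% fall.

The culture history needs a closer look. Lactate selection imposes metabolic stress, and replating disrupts myofibrils, so either could affect baseline force. However, the cells have four days back in glucose and three days on the patterns, and that history is shared by the compound and vehicle groups. Any continuing recovery is slow compared with the measurement interval. Longer-term problems, such as detachment or declining function on the gels, have no opportunity to matter because the experiment ends on day 20.

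Cells of this age are immature in calcium handling and metabolism, so the size of the effect need not match that in adult myocardium. That limits extrapolation, but does not undermine a screen within this model. Likewise, force alone cannot distinguish reduced calcium entry from myofilament inhibition or impaired energy supply, but a mechanism is not needed to measure potency.

Agreement across four differentiations makes an unusual batch an implausible explanation. Changing the culture now would break the link between this result and the concentration curve without correcting any identified fault.

The result would show, with high confidence, that the compound acutely reduces contractile force in these cardiomyocytes at the tested concentration, independently of beating rate. Run the dose–response with the same culture protocol.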